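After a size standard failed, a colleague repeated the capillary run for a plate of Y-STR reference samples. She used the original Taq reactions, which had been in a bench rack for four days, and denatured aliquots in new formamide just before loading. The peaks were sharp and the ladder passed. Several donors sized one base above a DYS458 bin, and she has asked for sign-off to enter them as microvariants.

Reamplify these donors and size the products immediately before entering anything. Taq can keep working after A-tailing, attaching another untemplated base until the longer fragment entirely replaces the real allele. Sharp peaks and a passing ladder do not exclude this, and last-minute denaturation cannot undo it. Accept only variants that appear in the fresh run.

For future reruns, preserve leftovers as soon as cycling ends, using −20°C storage, about 3 mM EDTA, or three volumes of formamide. A refrigerator merely slows the addition, and boosting enzyme or final extension can aggravate it.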